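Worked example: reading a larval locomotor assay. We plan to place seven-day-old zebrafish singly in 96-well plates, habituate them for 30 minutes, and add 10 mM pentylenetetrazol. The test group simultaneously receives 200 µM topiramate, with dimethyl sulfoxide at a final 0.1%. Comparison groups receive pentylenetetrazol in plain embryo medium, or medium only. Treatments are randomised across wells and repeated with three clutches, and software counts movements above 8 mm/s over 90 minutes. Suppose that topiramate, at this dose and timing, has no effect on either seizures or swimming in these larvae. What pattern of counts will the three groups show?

We can build the pattern from what each well contains. In medium alone, seven-day larvae swim in intermittent bouts, only some of which exceed 8 mm/s, so we get a low count. Pentylenetetrazol at 10 mM weakens GABA-A inhibition and, within minutes, produces rapid darting, whirling and convulsions. Those movements cross our threshold often. Late in the recording, some larvae may lose posture and move less, but the 90-minute total should remain well above baseline.

Since we have supposed topiramate does nothing, the only remaining difference between the two pentylenetetrazol groups is the dimethyl sulfoxide. Could that sedate or stimulate the larvae enough to look like a drug effect? It would have to shift a strongly driven convulsant response by more than the considerable variation between larvae. Clear behavioural effects of this solvent generally need concentrations approaching 1% or higher, and we have 0.1% for an hour and a half. Any effect on swimming or pentylenetetrazol uptake should be small beside the seizure response. Matching the vehicle across groups would be tidier, but its absence is unlikely to change the pattern.

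We therefore expect low counts in medium only, and much higher counts, roughly severalfold or more, in both pentylenetetrazol groups. The topiramate group should be about the same as pentylenetetrazol alone, with a similar time course and overlapping distributions. The ordering should hold across the three clutches even if their absolute counts differ, and we would correctly read it as no protection at this dose and timing.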